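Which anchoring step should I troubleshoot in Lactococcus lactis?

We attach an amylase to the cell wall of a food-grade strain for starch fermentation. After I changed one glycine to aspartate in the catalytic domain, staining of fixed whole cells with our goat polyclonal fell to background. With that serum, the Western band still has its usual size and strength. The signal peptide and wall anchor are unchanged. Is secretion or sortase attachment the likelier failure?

Possibly neither has failed. Your blot shows that the serum recognizes unfolded amylase. On cells it may rely on just a few accessible epitopes, and a substitution that alters the fold could conceal them while the enzyme stays anchored and active. Support for this comes from limited autotransporter work, and its frequency is unknown, so check directly.

The most useful experiment is to expose live, intact cells to proteinase K. Try 20 µg/mL with 10^9 cells/mL at 37°C, and find a time that strips wild-type amylase but spares a protease-sensitive cytoplasmic protein. Stop the reaction, then blot treated and untreated samples with your goat serum. If the mutant band disappears too, the protein was outside.

Confirm this by placing a triple FLAG tag away from the substitution in both versions, checking expression and staining alongside untagged and nonsecreted controls. Keep everything in one strain. An empty supernatant tells you nothing about export of a normally anchored enzyme.

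Blame secretion only if the protein shows no surface tag, is not released, and resists protease until you open the cells.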